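Anyone timing injured rats on a rotating rod might suppose that a score of zero means an inability to balance. Many animals, however, make no effort to hold on. The task measures cooperation along with movement, and treating refusals as failures understates recovery.

Screens of T cell receptors can mislead in a similar way. Cells that recognise normal tissue may release their granules yet make almost no TNFα, probably because the cytokine needs a stronger stimulus. In each case, a negative may reflect only an unmet side condition.

**Worked case**

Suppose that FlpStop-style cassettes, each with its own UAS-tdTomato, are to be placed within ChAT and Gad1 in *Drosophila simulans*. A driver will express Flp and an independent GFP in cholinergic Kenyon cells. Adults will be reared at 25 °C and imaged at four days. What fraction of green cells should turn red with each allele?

Inversion corresponds to the rat's ability or the T cell's recognition. The side condition is that the surrounding locus permit expression. Where it doesn't, counts will understate inversion and a sound insertion may be abandoned.

In *D. melanogaster*, the Gad1 allele leaves cholinergic Mi1 neurons wholly dark while ChAT labels most, probably because reporters share their host's silencing. We should therefore suspect many red cells with ChAT and few or none with Gad1. In another species and cell type, this needs testing.

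Confirm each gene's expression in Kenyon cells, then score the alleles separately. Prepare a pan-neuronal driver with Flp from the start. If Gad1 labels neurons with it, and ChAT labels Kenyon cells, keep both lines and record any zero as specific to that pairing. Use orientation-specific PCR on sorted green cells to learn whether the dark ones inverted.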